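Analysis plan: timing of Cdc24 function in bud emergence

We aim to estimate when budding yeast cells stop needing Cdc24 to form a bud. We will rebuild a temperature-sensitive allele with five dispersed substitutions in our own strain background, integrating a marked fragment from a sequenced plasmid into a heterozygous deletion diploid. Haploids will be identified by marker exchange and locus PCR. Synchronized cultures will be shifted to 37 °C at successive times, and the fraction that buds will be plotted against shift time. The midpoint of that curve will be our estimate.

The timing estimate assumes that each culture carries the intended temperature-sensitive protein, so genotype will be settled before any curve is fitted. In budding yeast, CDC24 fragments with dispersed substitutions can exchange markers and pass locus PCR while giving haploids that are wild type at one or both of the two sites nearest the 5′ end. This is known for one design carrying phosphorylation-site changes, and whether it applies to ours is not established. If it did, budding after a shift might reflect an incomplete allele that remains active, and we could mistake that for an early end to the requirement for Cdc24.

1. We will regard marker-positive, PCR-positive haploids as unconfirmed. Those checks show where the marker sits, and the plasmid sequence covers only the input.
2. We will sequence the whole allele from genomic DNA of each haploid intended for the time course and compare it with the construct.
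3. Only strains with all five substitutions will enter the analysis. Others will be listed by their actual genotypes, and their behavior will not be attributed to the full allele or to our strain background.
4. If substitutions are repeatedly lost, we will transform the heterozygous diploid with the complete allele on a centromeric plasmid, sporulate at the permissive temperature, and recover haploids carrying the deletion and the plasmid. We will sequence these in the same way, as this route is not known to improve retention.
5. Plasmid strains lack the native locus and a fixed copy number, so they will be analyzed separately, with wild-type CDC24 on the same vector as their control. Integrants will be compared with wild type at the native locus.
6. We will check that the confirmed strains are temperature sensitive, then perform the shifts and fit a curve for each.

The reported midpoint will come from these sequence-confirmed strains alone.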